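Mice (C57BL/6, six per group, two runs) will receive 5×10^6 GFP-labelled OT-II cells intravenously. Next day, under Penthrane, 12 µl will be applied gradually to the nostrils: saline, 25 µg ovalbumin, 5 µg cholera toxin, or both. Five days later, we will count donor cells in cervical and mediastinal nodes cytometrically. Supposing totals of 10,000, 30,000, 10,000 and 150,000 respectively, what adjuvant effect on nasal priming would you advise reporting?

Counting transferred cells relies on their responding to the antigen, keeping their label and being tolerated by the host. OT-II cells suit C57BL/6 mice, and genetically expressed GFP does not dilute away with division. GFP can provoke rejection, but this strain responds weakly to it and six days is short. Your equal saline and toxin-only counts also argue against the toxin causing nonspecific loss or trapping.

Nasal dosing also assumes that the antigen acts in the airway, whereas some will be swallowed. However, oral priming of OT-II cells generally takes milligrams of ovalbumin, and you would deliver only a fraction of 25 µg to be digested. Any gut response would also begin in Peyer's patches and mesenteric nodes, so it could hardly supply 120,000 extra cells to yours. A little inoculum may reach the lungs under anaesthesia, but 12 µl given gradually limits this, and it remains part of intranasal delivery.

I would report that cholera toxin increased donor cell accumulation in the draining nodes fivefold over ovalbumin alone (150,000 versus 30,000), with no effect by itself. The background-subtracted enhancement is sevenfold (140,000 versus 20,000), which you can add if labelled as such. Describe this as enhanced nasal priming, with the counts reflecting division, survival and retention together.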